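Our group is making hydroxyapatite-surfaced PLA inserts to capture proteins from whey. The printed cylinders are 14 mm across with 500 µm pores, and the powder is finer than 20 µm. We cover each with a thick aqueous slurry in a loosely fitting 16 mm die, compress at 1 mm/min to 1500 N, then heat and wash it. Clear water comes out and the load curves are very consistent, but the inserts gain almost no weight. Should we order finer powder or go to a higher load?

Try a much faster stroke before either. Start at 100–200 mm/min and do not slow down before the target load. At 1 mm/min, your die is probably acting as a filter, removing water until the slurry cannot flow into the insert. Pressing on the resulting cake still produces a consistent load curve, so neither the load nor the expelled water shows that the pores filled. Large pores do not prevent this.

This explanation is a hypothesis, and the speed range comes from preliminary work with calcium carbonate. The following procedure checks it for hydroxyapatite.

1. Crush a spare insert to verify that 1500 N is below yield, and reduce the target if necessary. Dividing that force by your bore area of 201 mm² gives about 7.5 MPa.
2. Record dry masses and pore widths, and cover each insert with the same volume of your present slurry.
3. Check overshoot on spares at the higher speeds. Compensate with an earlier force trigger.
4. Press replicate inserts in displacement control at 1, 25, 100, 200 and, if the machine stops safely, 400 mm/min. End every stroke at the same force. There is no need to squeeze out all the water.
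5. Keep each insert in its powder cake, which holds the struts up in the oven. Measure the melting peak by calorimetry and heat just above it, using 155 °C for 45 minutes if the peak is 150 °C. Keep the time identical, because extra heating narrows the pores.
6. Let them cool, give them 30 minutes of sonication in water, and dry them fully.
7. Compute (final mass − initial mass)/final mass, and estimate thickness by halving the decrease in pore width.
8. Cut inserts open and estimate interior coverage from thresholded electron micrographs.

Adopt a speed at which uptake has stopped rising and the core is coated.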